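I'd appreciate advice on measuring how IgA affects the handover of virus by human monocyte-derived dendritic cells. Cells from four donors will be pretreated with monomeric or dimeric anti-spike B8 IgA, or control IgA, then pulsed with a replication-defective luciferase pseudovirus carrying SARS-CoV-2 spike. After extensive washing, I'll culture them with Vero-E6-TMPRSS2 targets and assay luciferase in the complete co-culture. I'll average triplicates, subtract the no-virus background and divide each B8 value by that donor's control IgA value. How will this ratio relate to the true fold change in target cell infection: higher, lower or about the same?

Reading the whole co-culture would mislead you if the dendritic cells made appreciable luciferase themselves, particularly if IgA increased their uptake of particles. However, signal requires entry and reporter expression, and monocyte-derived dendritic cells have little ACE2 and are very poorly transduced by spike pseudoviruses, even when they capture them well. Their contribution should be negligible beside that of highly permissive Vero-E6-TMPRSS2 cells. Washing removes free virus, the reporter cannot spread, and dividing by each donor's control cancels much of the variation in capture. With signals comfortably above background, your ratio should be about the same as the true fold change in target cell infection.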